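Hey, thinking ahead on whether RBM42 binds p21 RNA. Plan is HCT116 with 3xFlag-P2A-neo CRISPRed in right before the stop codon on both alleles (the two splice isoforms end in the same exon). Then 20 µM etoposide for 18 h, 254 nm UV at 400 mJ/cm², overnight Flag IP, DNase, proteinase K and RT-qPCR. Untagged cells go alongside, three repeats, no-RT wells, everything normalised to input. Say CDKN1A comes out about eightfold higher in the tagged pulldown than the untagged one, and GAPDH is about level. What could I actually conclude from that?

The obvious reading is that RBM42, expressed from its own locus, associates with CDKN1A RNA in etoposide-treated cells. Eightfold is about three cycles, well beyond ordinary qPCR scatter if your repeats agree.

The first thing that could undo this is abundance. Etoposide strongly induces p21 in HCT116, and plentiful RNA gives more background on beads. But your untagged cells get the same drug and beads, and normalising to input accounts for differences in induction between the lines. General stickiness in the tagged sample should raise GAPDH too, and it stays level. Clean no-RT wells would exclude genomic DNA.

I also wondered whether the pulldown reports on the right protein. It should, because Flag sits upstream of P2A and stays on RBM42, while neo is made separately. Tagging both alleles in the shared last exon covers both isoforms, although you won't know which one contributes.

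The remaining question is how far the word "binds" can stretch. UV at 254 nm links RNA to proteins in direct contact with it, but only a small fraction of complexes crosslink. With ordinary IP washes, you can also recover RNA held by a partner protein or picked up in the lysate overnight. Your readout doesn't distinguish those routes. To claim direct contact in cells, you would want enrichment that survives washes harsh enough to strip partners and disappears without UV.

So the association reading holds. You could write that endogenously tagged RBM42 selectively co-purifies with CDKN1A RNA after etoposide treatment, about eightfold over the untagged control, with no enrichment of GAPDH. That is good support for your binding hypothesis, and a sound basis for going on to map the site or ask whether damage increases the interaction.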